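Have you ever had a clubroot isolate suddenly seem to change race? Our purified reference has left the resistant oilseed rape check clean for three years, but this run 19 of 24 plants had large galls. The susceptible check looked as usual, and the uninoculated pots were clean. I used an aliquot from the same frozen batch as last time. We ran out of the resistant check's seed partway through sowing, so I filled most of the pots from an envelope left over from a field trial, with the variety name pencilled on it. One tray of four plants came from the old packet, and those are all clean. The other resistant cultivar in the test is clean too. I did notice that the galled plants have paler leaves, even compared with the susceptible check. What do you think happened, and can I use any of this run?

I think the envelope held the wrong seed, and your isolate is fine. By your numbers, 19 of 20 envelope plants were galled, against none of four from the old packet. The paler leaves also suggest a different variety, since the diseased susceptible check doesn't match them. A race change is unlikely with the same frozen batch and both trusted resistant sources still clean.

The envelope could be mislabelled, or contain saved seed that has lost resistance through segregation or outcrossing, although 19 of 20 fits a wrong variety better.

To settle it:

- Sow envelope seed beside authenticated seed and the susceptible check, about 24 plants each, randomised and inoculated from the same batch. Grow a few of each uninoculated to compare leaf colour.
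- For a quicker answer, compare variety markers in leaves from the galled plants and the four clean ones. Save that tissue and some galls now.
- If authenticated seed also clubs, test an earlier aliquot and look for contamination or an inoculum mix-up.

You can use the rest of the run, since the susceptible, uninoculated and other resistant controls all behaved. Exclude the 20 envelope plants as unverified seed and record why. Four plants in one tray are thin evidence for that check, so repeat it if a formal race call depends on it.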